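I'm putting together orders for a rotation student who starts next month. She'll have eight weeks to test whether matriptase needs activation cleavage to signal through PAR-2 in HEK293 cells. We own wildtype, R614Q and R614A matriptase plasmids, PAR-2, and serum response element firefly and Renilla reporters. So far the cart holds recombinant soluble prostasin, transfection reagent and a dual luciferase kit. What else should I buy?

Order plasmids for HAI-1 and for full-length, active prostasin with its membrane anchor. R614Q signals in HEK293 cells when those are coexpressed. With soluble prostasin it stays quiet while wildtype responds, so your present cart could lead her to conclude, wrongly, that cleavage is indispensable.

Add S805A matriptase and S238A prostasin as catalytically inactive controls, and some 24-well plates. Have her transfect matriptase, prostasin, HAI-1 and PAR-2 at 100 ng each per well, with the firefly reporter at 50 ng and Renilla at 20 ng. She should also test each protease separately, always at the same HAI-1 level. The recombinant protein is still useful for wildtype experiments in which she wants to set dose and timing.

You may wonder whether she's guaranteed a result. The approach is dependable for R614Q in these cells, provided she expects a modest induction. Whether R614A follows the same pattern isn't established, so treat its outcome as open. Buy the four plasmids now, and have her put both mutants through coexpression, starting with R614Q.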